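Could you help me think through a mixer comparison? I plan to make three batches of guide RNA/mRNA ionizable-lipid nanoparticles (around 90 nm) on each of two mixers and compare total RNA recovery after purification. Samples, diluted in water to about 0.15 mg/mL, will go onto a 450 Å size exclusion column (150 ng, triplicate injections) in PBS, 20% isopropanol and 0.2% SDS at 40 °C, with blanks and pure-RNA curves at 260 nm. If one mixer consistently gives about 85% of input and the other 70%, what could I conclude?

The comparison depends on the 260 nm peaks representing RNA, so could lipids or surviving particles inflate one mixer's result? SDS and isopropanol at 40 °C should disassemble these particles, removing the source of scattering. Typical lipids absorb very little at 260 nm, and once solubilized they should largely elute after the RNA. Both mixers also use the same lipids, so a 15-point gap from interference is implausible.

With that gap consistent across three batches each, you can conclude that the first mixer's process recovers more total RNA, free plus encapsulated, after purification. It yields about a fifth more from the same input and halves the loss, from 30% to 15%.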